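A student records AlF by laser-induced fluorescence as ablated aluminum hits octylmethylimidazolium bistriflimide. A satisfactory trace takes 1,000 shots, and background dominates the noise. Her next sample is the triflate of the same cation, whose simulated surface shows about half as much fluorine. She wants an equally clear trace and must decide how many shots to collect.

1. What would most people try first? They would halve the expected signal and collect 4,000 shots.

2. Why is that inadequate? Changing the anion can outweigh exposure. Triflate gives roughly a tenth of bistriflimide's AlF although both carry CF₃ groups, whereas poorly exposed tetrafluoroborate roughly equals bistriflimide.

3. What should she do? She should collect 1,000/r² shots, where r is the measured triflate-to-bistriflimide signal ratio. Starting from 0.10 means 100,000 shots. That starting value has limited support, so she should check it by alternating both liquids at the same high fluence.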